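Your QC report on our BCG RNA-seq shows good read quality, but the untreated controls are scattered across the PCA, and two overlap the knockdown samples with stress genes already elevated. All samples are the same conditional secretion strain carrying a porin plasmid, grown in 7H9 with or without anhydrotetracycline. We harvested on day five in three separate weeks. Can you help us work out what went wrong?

My best bet is that the controls were in different physiological states at harvest. Day five can mean quite different things depending on starter age, density, clumping and aeration, and the resulting stress can resemble knockdown. If your target is ESX-5, suspect the medium too. In M. tuberculosis, either the copper or the zinc in 7H9 can inhibit a conditional strain carrying MspA even without repression, probably because the porin admits them. BCG may do the same.

First check the repressed gene's counts in the two odd controls. If they are normal, colour the PCA by week and harvest OD. Grouping by either supports culture variation, while raised hspX and other DosR genes suggest oxygen limitation or pellets waiting too long. Raised mymT and ctpV suggest copper stress, and ctpC suggests zinc.

If the target is low, suspect a sample swap or anhydrotetracycline carryover, especially a swap if a treated sample looks untreated. Also map reads to the porin plasmid, since loss or variable expression could alter nutrient uptake. If that varies, restart from a verified stock under selection.

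You may be able to rescue the data by including week in the model, provided each week contains both conditions. Exclude or relabel samples only with evidence beyond the PCA, and compare results with and without those two.

If metal genes are raised or controls lag, try homemade 7H9 with iron but neither copper nor zinc, and use it throughout if it helps. For a repeat, start at least four cultures from one seed lot and split each into treated and untreated halves. Keep treatment duration fixed, seed to harvest at OD600 0.4 to 0.6, protect from light and stabilise RNA immediately. Checking the target, porin and hspX by qPCR first can save a sequencing run.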